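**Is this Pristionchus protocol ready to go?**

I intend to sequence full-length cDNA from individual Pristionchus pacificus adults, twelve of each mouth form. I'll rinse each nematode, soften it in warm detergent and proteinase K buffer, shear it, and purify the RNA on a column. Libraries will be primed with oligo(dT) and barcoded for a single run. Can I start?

**Best answer**

One step holds the sample unstabilised before extraction. Molecules can change during such a hold, and later care cannot restore them. Residues of the drug metronidazole dwindle in refrigerated eggs, for unknown reasons, and standards added at extraction miss the loss entirely.

Your hold is the softening step. If RNA breaks there, coverage will lean toward 3′ ends, and uneven damage could pass for differences between animals.

In C. elegans, this digestion substantially degrades RNA without lowering yield, probably because nucleases act during slow lysis. Milling intact worms gives similar amounts of essentially undamaged RNA. For Pristionchus that is only a suspicion, so test it first.

Run triplicate pools of about 30 through each method. For milling, try 350 µL of RLT with 1% beta-mercaptoethanol, a 5 mm steel bead, and 2 minutes at 20–30 Hz, twice, without predigestion. Compare yields and electrophoresis traces, and adopt milling if it recovers enough RNA with a quality number of 8 or better.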